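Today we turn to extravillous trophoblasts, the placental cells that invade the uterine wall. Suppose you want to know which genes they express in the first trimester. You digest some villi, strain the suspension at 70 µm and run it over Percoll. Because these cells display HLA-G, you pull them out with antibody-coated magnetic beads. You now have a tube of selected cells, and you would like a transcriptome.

Put that eluate under a microscope and separate it by size before you lyse anything. Stain a drop with Hoechst to see the nuclei. The small cells with one nucleus are the ones you want, so collect those with a micropipette. The big bodies with many nuclei are torn pieces of syncytiotrophoblast. They can slip past your strainer and gradient and, being faintly HLA-G positive, come along with the beads. Lyse everything, and you will attribute their hormone transcripts to your invasive cells. This carryover is not widely documented, so count it yourself each time.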